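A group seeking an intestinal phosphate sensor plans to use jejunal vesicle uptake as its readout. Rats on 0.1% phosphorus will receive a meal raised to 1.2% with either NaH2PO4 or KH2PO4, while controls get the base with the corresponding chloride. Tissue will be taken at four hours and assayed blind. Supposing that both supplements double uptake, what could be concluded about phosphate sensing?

Model answer: The two treatments share more than the feature being tested, and their controls lack all of it. Agreement then offers little protection, because a shared side effect repeats as faithfully as a specific one. In fly neurons, two different silencing RNAs against one gene can both activate the enzyme AMPK, but so can an RNA with no target, possibly by engaging the silencing machinery.

The two salts differ in cation, but both acidify the food, as the chlorides do not. The group could conclude that these diets raise uptake. Inferring a phosphate sensor might send them after something that isn't responsible, because the rise seen with acidic diets has not been reproduced with pH-matched ones. Acidity is only a suspected cause, and findings differ among laboratories.

They should check with a monobasic and dibasic blend, initially 17.7 g NaH2PO4 and 41.3 g K2HPO4 per kilogram. Blend and base should be adjusted to pH 7.2 in identical slurries, then fed alongside an acidic diet, with cations controlled and intake recorded. A rise confined to the acidic diet would implicate formulation. Only a rise with the blend as well would support a response to phosphate.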